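Mouse fecal bacteria incubated in their own diluted fecal supernatant show essentially no EdU labeling, so this seemingly gut-like medium leaves nothing to sort. Mix the supernatant 1:1 with reduced BHI broth, which gives a sortable population and labeling close to that in pure broth.

Supernatant alone may be unable to support replication, or it may contain inhibitors or competing thymidine. The mixture works either way.

Work anaerobically until fixation.

1. Disperse fresh feces 1:10 in PBS reduced with 1 mg/mL L-cysteine.
2. Remove debris at 700 × g for one minute. Pellet the cells at 6,000 × g for three minutes, saving the supernatant.
3. Mix the supernatant 1:1 with autoclaved, reduced BHI containing hemin.
4. Wash and resuspend the cells in reduced PBS, then dilute them 1:10 into the mixture. A one-hour pre-incubation is workable but not shown to help.
5. Incubate with 20 µM EdU at 37°C for three hours, alongside no-EdU controls. Shorter incubations weaken labeling, and more EdU adds little.
6. Fix in 40% ethanol, click with 5 µM far-red fluorescent azide, wash, and counterstain with SYBR Green.
7. Subtract the clicked no-EdU background from the positive events, then divide by all DNA-stained cells. This fraction varies between cohorts, so measure it before booking a sorter. Sorting time equals target cells divided by the product of labeled fraction, event rate and recovery.
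8. Sort, then sequence the positive fraction, starting community, whole incubated community and sheath fluid.

Expect incubated samples to have fewer taxa and a different composition than the starting community. This isn't a like-for-like comparison, since medium, time outside the host, solvent or processing could each shift the community.

In pure culture, many human gut isolates, including certain Bacteroides and Akkermansia, grow without labeling, so confirm that a taxon can label before interpreting its absence. Slow growth or incomplete thymidine salvage may be responsible, although even a fast grower can stay unlabeled.

Labeling shows replication in your medium, which may track replication in the gut and may favor abundant, fast-growing taxa. Pure broth labels the most cells, and the mixture is not established as more gut-like.

The medium advice holds for healthy C57BL/6 mouse feces, so check before relying on it in other material. There, try 1:1 first, alongside other ratios, pure broth and no-EdU controls, and keep it if it labels about as well as broth.

By default, label mouse fecal bacteria in the 1:1 mixture with 20 µM EdU for three hours, and judge enrichment against the whole incubated community.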